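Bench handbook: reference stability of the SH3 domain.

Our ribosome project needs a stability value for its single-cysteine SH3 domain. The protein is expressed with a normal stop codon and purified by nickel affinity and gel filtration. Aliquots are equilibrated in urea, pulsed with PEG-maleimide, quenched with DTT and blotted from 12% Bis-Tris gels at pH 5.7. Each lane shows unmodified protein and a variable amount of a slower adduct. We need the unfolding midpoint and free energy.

1. Confirm what was loaded. Earlier exposure to intermediate urea concentrations can speed up peptidyl-tRNA on these gels, but that behaviour needs an attached tRNA. This purified domain has none, so proceed with ordinary densitometry and omit any RNase A comparison.
2. Draw one row of boxes for the unmodified protein and another for the adduct, because each should run level. Treat a crooked row as a routine gel problem.
3. Subtract background and use an unsaturated exposure, so that signal is proportional to amount.
4. Calculate f = adduct/(adduct + unmodified). This ratio cancels loading differences and reports exposure of the buried cysteine.
5. Fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], to obtain the baseline a, amplitude b, denaturant dependence m and midpoint C. Include the whole transition, since there are no ribosomes to dissociate.
6. Report mC as the unfolding free energy. Compare it with a circular dichroism titration, because agreement supports using labelling as a measure of folding.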